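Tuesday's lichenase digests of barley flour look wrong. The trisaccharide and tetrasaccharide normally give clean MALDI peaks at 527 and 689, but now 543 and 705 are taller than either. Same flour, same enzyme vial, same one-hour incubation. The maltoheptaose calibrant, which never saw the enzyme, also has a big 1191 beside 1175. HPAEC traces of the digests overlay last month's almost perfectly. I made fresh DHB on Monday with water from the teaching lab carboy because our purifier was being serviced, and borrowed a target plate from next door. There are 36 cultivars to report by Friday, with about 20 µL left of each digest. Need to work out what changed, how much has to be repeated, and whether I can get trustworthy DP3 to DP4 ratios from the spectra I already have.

Those are potassium adducts, and you shouldn't need to repeat any digests. Each new peak is 16 above the usual sodium peak, even in the calibrant, and HPAEC shows that the products haven't changed. The carboy water is the likeliest source, followed by the borrowed plate.

Make fresh DHB at 10 mg/mL in 50% acetonitrile with LC-MS water and 1 mM NaCl. Spot the calibrant with both matrices on the borrowed plate and on a thoroughly cleaned one, and see which change removes 1191. If neither does, check the DHB powder and any water used for dilutions.

Your existing spectra are probably usable. Divide the summed areas of 527 and 543 by the summed areas of 689 and 705, excluding saturated spectra. Sodium peaks alone could mislead because the two sugars may favor potassium differently. Check five or six cultivars spanning the range against HPAEC, and if the relationship is inconsistent, respot all 36 in triplicate. Diluting 1 µL of each digest should cover that.

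If you have HPAEC traces for all 36, I'd report those on Friday, since that is the standard method for this ratio. Label them as peak area ratios unless you have applied response factors to get molar ones.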